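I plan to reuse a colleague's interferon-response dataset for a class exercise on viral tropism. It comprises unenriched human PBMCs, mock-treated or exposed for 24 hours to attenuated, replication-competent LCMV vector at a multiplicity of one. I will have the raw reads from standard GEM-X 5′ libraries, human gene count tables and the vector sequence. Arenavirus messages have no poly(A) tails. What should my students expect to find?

Best answer: Secondhand data often come only as processed tables, but you will have the raw reads, so that is no obstacle. What matters is that you are seeking something that neither the capture step nor the original analysis was aimed at. Those two filters behave differently. Chemistry based on annealing can let unexpected molecules in, whereas a count table strictly omits anything missing from its gene list.

Students who see oligo-dT in the protocol and no LCMV in the tables may decide that the vector was never captured. They would be dismissing a dataset that can answer their question.

The standard primer captures this RNA readily, tail or no tail. Priming at internal sites has been suggested, but not demonstrated. Expect something like a third of monocytes to be positive, along with a fair share of dendritic cells, about one percent of B cells and very few T or NK cells. The overall fraction will be much lower than the monocyte figure, because unenriched PBMCs are mostly lymphocytes.

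To see this, append NP, GP, L, Z and the transgene to the human reference as annotated coding sequences, and realign every sample. Have students count cells with any vector gene, separately by donor and cell type. They should verify that mocks are negative, and raise the threshold if empty droplets from exposed samples show appreciable vector RNA.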